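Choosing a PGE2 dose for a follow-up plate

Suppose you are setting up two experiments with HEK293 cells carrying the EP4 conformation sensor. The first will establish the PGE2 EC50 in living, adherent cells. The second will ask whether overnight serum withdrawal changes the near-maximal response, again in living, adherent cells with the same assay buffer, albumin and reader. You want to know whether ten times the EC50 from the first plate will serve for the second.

That dose should serve. For a curve of ordinary slope, the fraction of maximum is dose/(dose + EC50), so ten times the EC50 gives about 91%.

Borrowing an EP4 dose becomes a problem when the cells are permeabilized or broken into fragments before stimulation. PGE2 can then be about 5 to 25 times less potent. Because experience of this differs from lab to lab, anyone making that switch should compare the borrowed dose with a saturating one in both preparations. Your cells have intact membranes on both plates, so that extra comparison is unnecessary.

Make sure the first curve has a clear upper plateau, and take the EC50 from its fit. On the second plate, record baselines and include vehicle wells for both fed and serum-starved cells. Subtract the matching vehicle response, then compare the groups across independent days. As with any single-dose experiment, a difference can be followed up with full curves to separate potency from maximal response.

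Go ahead with ten times the EC50 from your first plate.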